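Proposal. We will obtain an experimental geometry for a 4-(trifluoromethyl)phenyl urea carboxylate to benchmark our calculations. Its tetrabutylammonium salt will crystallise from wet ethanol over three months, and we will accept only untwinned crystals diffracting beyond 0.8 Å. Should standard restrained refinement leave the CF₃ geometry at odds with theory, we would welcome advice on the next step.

Review. Poor data would be the usual suspect, but your acceptance criteria deal with that. My concern is that the compound is held for months in a medium where it may react. Material kept that way gradually gives place to its products. Even frozen water extracts of dried blood can gain the metabolite NAD+, probably because surviving enzymes keep making it.

Your growth solution is a stored sample too. If water alters the salt, you will compare a calculation on one molecule with measurements on another, and wrongly blame the theory.

The aryl CF₃ of such a salt can hydrolyse to a carboxylic acid during slow growth from aqueous ethanol. How often is unknown, and handsome crystals don't exclude it. Before elaborating the disorder model, remove the fluorines and see whether the map shows a flat group with two peaks roughly 123° apart. Run high-resolution negative electrospray on the liquor and, separately, on washed crystals, where conversion would lower the mass by 23.998 Da. If it has occurred, report that structure as a different compound, and try faster growth from fresh material in dry solvent for your benchmark.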